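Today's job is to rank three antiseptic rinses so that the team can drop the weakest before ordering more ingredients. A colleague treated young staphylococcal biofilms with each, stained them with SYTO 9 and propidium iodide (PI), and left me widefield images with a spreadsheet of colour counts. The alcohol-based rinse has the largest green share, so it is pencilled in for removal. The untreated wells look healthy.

What does this ranking assume? It needs green to mean the same thing after every rinse. Yet SYTO 9 clings to the cell edge even in the presence of PI. Cells that seem to have lost their nucleic acids show only that edge, and at widefield resolution I would score them as living. A rinse that empties cells could look weakest, however healthy the controls are.

So I really have three ceilings on survival and three floors on damage, and ordering ceilings does not order the true values. If half the green cells are hollow after one rinse, its intact fraction is overstated twofold.

I will book structured illumination time for all three, alongside untreated and killed samples. Viewing the channels separately, I will divide filled, PI-negative green cells by the sum of those cells, red-centred cells and empty rings. I will also watch for red coats on green cells, since widespread extracellular staining would void my limits.

Not every lab finds this pattern, so I must verify it for each rinse. Nothing gets dropped before those counts and the plate counts arrive.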